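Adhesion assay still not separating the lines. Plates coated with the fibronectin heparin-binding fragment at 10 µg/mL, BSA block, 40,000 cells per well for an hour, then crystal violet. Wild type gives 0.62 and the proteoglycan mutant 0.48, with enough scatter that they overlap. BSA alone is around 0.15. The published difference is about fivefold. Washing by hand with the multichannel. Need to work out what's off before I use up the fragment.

My best bet is that weakly attached mutant cells are surviving the washes. Subtracting BSA gives 0.47 versus 0.33, only 1.4-fold, so reducing scatter won't be enough. A fivefold difference would put the mutant near a raw reading of 0.24. The multichannel probably strips some patches and barely washes others, so I'll immerse the plate in PBS with calcium and magnesium and invert it, three or four times, until the BSA wells are nearly empty under the microscope.

Next, the conditions may be too permissive. An hour on a dense coat lets weak interactions and secreted matrix contribute, so I'll try 25 minutes and less fragment. I'll lift with EDTA to preserve proteoglycans and wash into serum-free medium with 0.1% BSA, since serum supplies integrin ligands. The block will be 1% heat-denatured BSA. I also need to check that my fragment matches the published one, as some include integrin-binding sites.

The third possibility is that some cells in the mutant culture make heparan sulfate through reversion or contamination, which would narrow the gap without being recognisable in a whole-well reading. That costs no fragment to test, so I'll start there, staining both lines at their current passage with 10E4 for flow. A positive population in the mutant means thawing an early vial and staining that too, since even low-passage stocks can be mixed. If it is, I'll subclone and keep a negative clone.

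Then I'll run one pilot, coating overnight at 4 °C with 50 µL at 1, 3 and 10 µg/mL. Both lines in triplicate, with and without 100 µg/mL heparin, will take under 10 µg of fragment. Cell-free wells will give the dye background, and unwashed cells fixed on polylysine will show whether the lines stain equally per cell.

If the gap opens, I'll keep the coat that separates them best. If heparin leaves the mutant's adhesion intact, I'll suspect integrins and test EDTA during attachment. If it blocks a mutant that is truly 10E4-negative, chondroitin sulfate may be contributing, provided the line makes it, and chondroitinase ABC will tell me. Should scatter persist, I'll replace washing with a gentle inverted spin of the filled, sealed plate.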